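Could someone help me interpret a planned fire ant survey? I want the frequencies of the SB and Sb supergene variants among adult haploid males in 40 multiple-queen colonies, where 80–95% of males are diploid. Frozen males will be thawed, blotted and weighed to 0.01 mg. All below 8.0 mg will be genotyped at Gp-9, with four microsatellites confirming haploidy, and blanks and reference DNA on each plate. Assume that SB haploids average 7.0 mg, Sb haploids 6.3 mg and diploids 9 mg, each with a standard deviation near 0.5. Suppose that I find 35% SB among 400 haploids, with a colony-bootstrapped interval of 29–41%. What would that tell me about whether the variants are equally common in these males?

My first thought is that the weight cutoff could discard the heavier SB haploids and manufacture a shortage, so I need to see how many it removes. At 8.0 mg, it sits two standard deviations above the SB mean and 3.4 above the Sb mean. It therefore keeps about 97.7% of SB haploids and virtually all Sb haploids, turning a true 50% into about 49.4%. To reach 35%, I would have to lose about 46% of SB males, which would need their mean to be almost at the cutoff. Even reaching 41% would require losing about 30%. The stated weights allow nothing close to that.

Next I wonder whether the abundant diploids could swamp the light fraction. About 2.3% of them fall below 8.0 mg, and with 4 to 19 diploids per haploid, that means roughly 35 to 175 light diploids alongside the 400 haploids. That adds genotyping work, but four reasonably variable microsatellites should catch all but a few, and SB/Sb diploids also reveal themselves at Gp-9. Any that slip through would mostly be SB/SB, slightly raising the SB count, so they cannot explain a deficit.

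I also consider whether a few unusual nests could drive the result, but the colony bootstrap already allows for variation among nests, and its upper limit is nine points short of equality.

I would read the result as good evidence that the variants are not equally common among adult haploid males in these colonies, with Sb outnumbering SB by nearly two to one. Correcting for the cutoff moves the estimate only to about 35.5% SB, with an interval of roughly 29.5–41.5%. The survey would not tell me whether the imbalance comes from transmission, survival, treatment by workers or earlier departure on mating flights, but the imbalance itself would stand.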